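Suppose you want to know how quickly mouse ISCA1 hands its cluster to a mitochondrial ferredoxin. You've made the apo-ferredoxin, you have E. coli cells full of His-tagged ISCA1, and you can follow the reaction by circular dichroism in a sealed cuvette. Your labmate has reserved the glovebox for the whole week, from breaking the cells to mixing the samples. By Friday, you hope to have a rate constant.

First decide where to purify the donor, by splitting your cells and working up one half in air and the other without oxygen, in matching buffers. Your rate depends on having soluble donor with the right cluster, and the glovebox doesn't guarantee that. It serves ISCA2 well, but tagged mouse ISCA1 can precipitate there while staying almost fully loaded in air. Other labs have had mixed outcomes, which is why you check.

Now look at the absorption spectra before you count milligrams. Oxygen can change what the cluster is or where it sits, and you'd be timing the wrong species. If the spectra differ, default to the anaerobic material. If they match, pick the better cluster recovery. That's half the moles of soluble monomer, multiplied by iron or sulfide per monomer, whichever is lower.

What if only air gives you protein? Then identify the cluster made in E. coli independently, using whole-cell Mössbauer spectra of induced and uninduced cultures grown with iron-57.

Finally, keep that reservation. Wherever you purified the donor, you measure the transfer anaerobically.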